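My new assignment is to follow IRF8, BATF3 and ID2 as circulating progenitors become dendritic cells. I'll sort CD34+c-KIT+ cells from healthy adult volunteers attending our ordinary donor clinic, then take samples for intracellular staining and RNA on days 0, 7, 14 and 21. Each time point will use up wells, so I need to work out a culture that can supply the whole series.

Most people would start with a week in cytokines alone, but these non-mobilized cells wouldn't expand. I'll put them on feeders from day zero with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. My biggest lever is using three parts irradiated human marrow mesenchymal stromal cells (MSCs), instead of parental OP9, to one part irradiated OP9-hDLL1. That brings roughly tenfold more live cells and a richer cDC1-like fraction.

Since experience differs from lab to lab, I'll split three donors between this and OP9-based cultures first. If day-14 XCR1+CLEC9A+ counts per progenitor clearly favor MSCs, my time course goes on them.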